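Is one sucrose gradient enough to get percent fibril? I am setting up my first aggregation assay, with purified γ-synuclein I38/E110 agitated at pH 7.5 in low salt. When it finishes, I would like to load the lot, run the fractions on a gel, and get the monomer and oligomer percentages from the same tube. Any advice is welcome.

Loading the lot overcounts fibrils, because this variant's oligomers end up in 50% sucrose too. About a third of your protein will look fibrillar there despite resisting pelleting.

Give the reaction 30 minutes at 100,000g in plain buffer first. The protein lost from solution, relative to an unspun sample, is your fibril and large-aggregate share. Put the supernatant right onto a 10–50% gradient (113,000g, 4 hours) to split the remainder into monomer and oligomers. Its bottom layer possibly holds short fibril pieces as well, so check it by electron microscopy before scoring it as oligomer.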